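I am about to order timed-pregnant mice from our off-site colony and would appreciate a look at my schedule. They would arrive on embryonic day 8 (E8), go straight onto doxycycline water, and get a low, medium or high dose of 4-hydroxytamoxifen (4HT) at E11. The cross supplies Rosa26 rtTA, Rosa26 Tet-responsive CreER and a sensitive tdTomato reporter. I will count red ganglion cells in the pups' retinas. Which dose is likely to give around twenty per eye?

Probably none of them. With that cross, ganglion cell labeling is scarce or absent when doxycycline starts after about E5, and neither a sensitive reporter nor high 4HT makes up for it. Have the colony begin treatment before shipping, or mate the animals in your own room.

Working from the plug, plan on doxycycline from E2–E4 and keep your E11 injection, given once intraperitoneally. Test a concentration within 0.5–2 mg/mL. I cannot promise twenty cells, since the number depends on dose and certain regimens produce none.

Replace your first dose series with a comparison of three starts: E0, E2–E4 and E8. Treat them identically otherwise, and pair each with litters that receive doxycycline but no 4HT. Expect some red cells without injection when exposure runs from conception. If your E2–E4 controls have any, try weaker water or a start nearer E4, and verify that injected litters still label. Should even injected E0 litters be empty, check doses, delivery, driver and reporter.

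Tune the doses toward twenty only on a schedule with clean controls, and order enough mice to cover about one blank retina in three.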